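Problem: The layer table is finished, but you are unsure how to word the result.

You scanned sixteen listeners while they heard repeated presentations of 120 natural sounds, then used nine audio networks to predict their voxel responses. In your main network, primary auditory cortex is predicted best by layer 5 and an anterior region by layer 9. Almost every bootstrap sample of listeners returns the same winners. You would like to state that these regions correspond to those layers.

Diagnosis: You have shown stability across listeners, but you have not tested stability across metrics. Regression can give little weight to features absent from the brain. Representational similarity analysis (RSA) leaves them in, where they lower a layer's score. The two can favor different layers while each replicates almost perfectly, and neither is known to be the correct one.

Remedy:

1. Check the regression assignments. Use cross-validated ridge on time-averaged activations, divide each squared held-out correlation by the product of the measured and predicted responses' reliabilities, and take the median winning layer over each listener's regional voxels.
2. Add RSA. Build matrices of one minus the Pearson correlation for all sound pairs, per layer and per listener's region. Pick the layer with the highest Spearman correlation to the region, and evaluate it on withheld sounds. Estimate the ceiling by correlating each listener's matrix with the others' mean.
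3. Set aside networks that fail to outpredict a spectrotemporal filterbank. Express the remaining winners as (index − 1)/(number of layers − 1), averaged over listeners.
4. Compute three correlations across network-region pairs: regression between listener halves, RSA between listener halves, and regression against RSA. This is the essential step. If either of the first two is low, you have noise. If both are high and the third is much lower, the answer depends on the metric, and recruiting more listeners will probably not help.
5. Under each metric, compare regional depths with paired signed-rank tests across networks. Verify that the ordering is lost when weights are permuted within layers.
6. Draw adjacent panels of primary against non-primary depth, one panel per metric and one point per network.

Wording: Name layers 5 and 9 outright only if RSA also selects them. Otherwise write "layer 5 under regression" and lead with whatever both support, perhaps just that the anterior region matches deeper layers. Even full agreement does not demonstrate shared computation.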